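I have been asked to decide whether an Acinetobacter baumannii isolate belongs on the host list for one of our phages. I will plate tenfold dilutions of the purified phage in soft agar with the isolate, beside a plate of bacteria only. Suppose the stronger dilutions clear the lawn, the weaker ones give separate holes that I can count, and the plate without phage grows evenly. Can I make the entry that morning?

Lawns mislead when plaques are missing. Some A. baumannii phages multiply in broth on strains where they form none, so a blank or merely cleared lawn would send me to three days of liquid passage, with controls, and then a count on a strain that does show plaques.

Here, though, purified phage gives separate, countable plaques on the isolate itself. Each comes from repeated rounds of infection, which is the evidence a host list needs. Passaging would add nothing. I will calculate the titre and enter the isolate as a host.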